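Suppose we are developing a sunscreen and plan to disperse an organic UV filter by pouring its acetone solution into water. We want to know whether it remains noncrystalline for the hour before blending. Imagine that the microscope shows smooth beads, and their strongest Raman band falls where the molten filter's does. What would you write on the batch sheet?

Neither clue settles it. An unfamiliar crystal form can share a band with the melt, as happens in dried (S)-ibuprofen precipitate. Round, wet ibuprofen particles can also hold crystals; my own view is that these grow within droplets and keep the outline. So sample your beads wet, immediately and after the hour. Compare the entire spectrum with the melt, including the C–H stretches, and rotate the same beads between crossed polarizers. Follow up birefringence or unexpected peaks with diffraction. Until both checks support "amorphous", write "form unassigned".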